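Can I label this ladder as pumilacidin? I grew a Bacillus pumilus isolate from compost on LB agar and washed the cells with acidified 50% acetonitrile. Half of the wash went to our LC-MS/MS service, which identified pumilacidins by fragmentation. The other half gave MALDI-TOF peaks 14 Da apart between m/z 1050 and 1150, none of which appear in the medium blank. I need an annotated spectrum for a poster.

Yes, label it. Expecting a product becomes risky when the only grounds are a species name or a gene cluster, since Bacillus type and laboratory strains can carry the genes yet show no lipopeptide. That situation calls for measuring the strain beside a known producer. You already have fragmentation evidence from this very extract, and a cell wash is where pumilacidins mainly turn up. Match the peaks to the homologues in your report, mark sodium and potassium adducts at 22 and 38 Da above the protonated ions, and finish the poster.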